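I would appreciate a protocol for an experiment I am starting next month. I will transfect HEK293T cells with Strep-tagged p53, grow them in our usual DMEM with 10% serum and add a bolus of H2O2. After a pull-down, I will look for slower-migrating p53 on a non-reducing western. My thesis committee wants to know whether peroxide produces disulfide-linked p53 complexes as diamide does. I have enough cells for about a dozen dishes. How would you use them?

The most important choice is the medium. Your usual DMEM probably contains 4.5 g/L glucose, and in that medium an H2O2 bolus gives no clear complexes of overexpressed p53 in HEK293T cells. Diamide still works, so you would have a convincing positive control beside a blank peroxide lane and might tell your committee that peroxide cannot do it. With low-glucose culture, the two oxidants give about the same amount. Do not spend dishes on higher doses, longer treatments or exposure in PBS, because none of these brings out the signal in high glucose.

1. Prepare DMEM with 1 g/L glucose and your normal supplements.
2. Set up two groups of six dishes. Culture one group in this medium for several days before treatment and the other overnight, since it is not yet known how long adaptation takes. Time the transfections so that all dishes have expressed p53 for equally long.
3. In each group, leave two dishes untreated, give two H2O2 and give two diamide. The untreated dishes must share the low-glucose medium so that you can separate the peroxide response from any background oxidation.
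4. Harvest at about 15 minutes. That is the peak for diamide-induced complexes, which largely resolve within the hour.
5. Block free thiols with 100 mM N-ethylmaleimide in PBS for five minutes at 37 °C. Lyse in buffer containing 100 mM iodoacetamide, and pull down the tagged p53.
6. Divide each eluate, add reductant to one half only, and blot both.
7. Look for high-mass bands that disappear on reduction. Count them as induced by peroxide only where they exceed the matching untreated lanes.

Use the shorter adaptation period from then on if both work equally well, and otherwise use the better one. Present the peroxide and diamide lanes together, stating that the cells were cultured in 1 g/L glucose and for how long.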